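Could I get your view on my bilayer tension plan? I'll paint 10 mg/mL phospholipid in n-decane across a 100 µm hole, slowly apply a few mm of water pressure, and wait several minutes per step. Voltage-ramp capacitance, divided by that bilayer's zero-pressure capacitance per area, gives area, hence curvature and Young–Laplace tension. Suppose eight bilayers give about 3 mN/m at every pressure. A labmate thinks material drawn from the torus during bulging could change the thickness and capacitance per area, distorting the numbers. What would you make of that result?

The obvious reading is that the torus acts as a lipid reservoir, letting the bilayer grow at a constant tension of about 3 mN/m, which is reasonable for a decane film.

Could a thickness change undo that? At 3 mm of water, roughly 30 Pa, the radius of curvature would be about 200 µm and the area gain only about 2%, so even a small shift in capacitance per area would count. But thickness is set by the bilayer's equilibrium with the torus, and the new membrane has the same lipid and solvent. Squeezing out appreciable decane takes roughly kilopascals, far more than you apply. Freshly drawn film could be briefly thicker, but you add very little, slowly, and then wait minutes for it to drain.

I'd also expect lingering thickness changes to make the apparent tension drift with pressure or scatter between membranes. Eight flat series would be quite a coincidence.

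So the obvious reading holds: your bilayers keep a tension near 3 mN/m over this pressure range.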